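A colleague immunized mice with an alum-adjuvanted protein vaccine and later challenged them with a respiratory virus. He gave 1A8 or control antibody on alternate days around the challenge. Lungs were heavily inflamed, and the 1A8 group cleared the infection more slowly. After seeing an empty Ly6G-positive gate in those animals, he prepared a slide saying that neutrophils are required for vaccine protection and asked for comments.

That slide could give neutrophils credit for work done by eosinophils. Alum priming favors type 2 inflammation, in which many lung eosinophils may display Ly6G and be lost with 1A8. Even the empty gate proves little, since the injected antibody blocks staining.

The essential revision is an absolute eosinophil count. He should identify both granulocytes independently of Ly6G, taking eosinophils as high-side-scatter, CD11b-positive, Siglec-F-positive, CD11c-low events and checking cytospins. For these populations and CD4 T cells, he should report percent loss as 100 × (1 − treated count / isotype count). Because data on eosinophil Ly6G are limited, he should also measure it in challenged controls against a fluorescence-minus-one tube.

Stable eosinophils would support his interpretation. A decline calls for an anti-CCR3 group with its own isotype, depleting eosinophils at least as deeply while leaving neutrophils intact. Normal clearance in that group points toward neutrophils. Delayed clearance leaves their role open, and 1A8 should then be tried in mice lacking eosinophils. Today's slide can say only that anti-Ly6G slowed clearance.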